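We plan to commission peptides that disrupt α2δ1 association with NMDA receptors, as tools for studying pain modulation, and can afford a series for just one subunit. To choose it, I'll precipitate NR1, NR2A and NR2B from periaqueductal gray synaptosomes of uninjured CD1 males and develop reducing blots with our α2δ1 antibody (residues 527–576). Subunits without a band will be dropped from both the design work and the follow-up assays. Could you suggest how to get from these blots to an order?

Change the detection antibody before you let these blots direct your spending. In this material, the one you have will steer you toward NR2A, as it shows α2δ1 there and leaves the NR1 and NR2B lanes close to empty. The protein is present in all three precipitates. You could end up designing around a selectivity that does not exist, then declaring the association abolished while other pools remain unseen. Checking the input would not expose the mistake.

First, run a control IgG beside each bait. Next, probe the whole set with Sigma C5105, which binds the first 15 residues of α2, and read the band near 150 kDa. If you want supporting evidence before paying for synthesis, use HPA008621 to find δ1, which migrates much further down a reducing gel.

Keep every subunit whose N-terminal signal exceeds IgG as a candidate, and choose among them by your biological question and any evidence of direct contact. Then place the order, and assess the peptides against all three baits with C5105.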